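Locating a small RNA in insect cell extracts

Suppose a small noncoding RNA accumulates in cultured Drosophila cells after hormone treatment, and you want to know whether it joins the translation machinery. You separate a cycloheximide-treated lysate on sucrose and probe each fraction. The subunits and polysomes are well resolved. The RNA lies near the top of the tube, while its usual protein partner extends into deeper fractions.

Repeat the separation after fixing the cells in about 2% methanol-free formaldehyde for 10 minutes at room temperature. A weakly held RNA can leave ribosomes during lysis and centrifugation without disturbing the absorbance profile, and the light fixation used for translation factors may be too little to retain it.

Keep cycloheximide present, fix in serum-free medium, quench with 100 mM glycine and wash in cold PBS. Because the cells now resist detergent, sonicate them in lysis buffer on ice, starting with five 10-second bursts at roughly 30% output. Fixed polysomes survive this. Clear the extract, run it on 10–50% sucrose, and treat fractions with proteinase K and heat before purifying RNA.

The dose has little support across species, so test 0, 0.5, 1 and 2%, plus one higher concentration. For each, divide the target signal at 40S and heavier by its total. Choose the dose where that proportion plateaus, or the highest allowing efficient lysis, even though the peaks widen. Verify that the partner now accompanies the RNA and that an unrelated small RNA stays light. Interpret any shift as comigration, since fixation can also trap bystanders.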